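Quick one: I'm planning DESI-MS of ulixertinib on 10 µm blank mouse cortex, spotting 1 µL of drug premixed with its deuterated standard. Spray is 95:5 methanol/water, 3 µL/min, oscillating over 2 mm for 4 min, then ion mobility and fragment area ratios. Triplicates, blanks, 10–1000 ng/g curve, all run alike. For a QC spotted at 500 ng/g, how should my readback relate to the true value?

You should read back about 500 ng/g, with roughly 15% as a reasonable working tolerance.

Four minutes of spraying will deplete the spot, which would matter if drug and standard came off at different rates. Here they are premixed, dry down together and are almost chemically identical, so they should extract, ionise and fade together, leaving the ratio steady. Your calibrators also get the same four minutes, so any small reproducible difference is built into the curve. At 500 ng/g you are well inside the range, where background should contribute little.

Depletion will cost you some signal without biasing the result, so expect the QC to match its true value within ordinary replicate scatter.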